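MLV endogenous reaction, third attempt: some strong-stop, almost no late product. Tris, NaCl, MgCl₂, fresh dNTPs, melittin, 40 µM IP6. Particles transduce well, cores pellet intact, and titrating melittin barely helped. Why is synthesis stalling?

My first suspect is the lack of ribonucleotides. Melittin-permeabilized MLV can make very little long DNA without them, even with IP6 and intact cores. Add 6.7 mM neutralized ATP, starting with 3.3 mM MgCl₂ and roughly 50 to 80 µM each dNTP at pH 7.4. CTP also works, but GTP, UTP and extra IP6 won't substitute. The mechanism is unknown and the need may depend on your buffer, so compare with and without ATP.

If that isn't enough:

- The dNTP and magnesium balance may be off. Separately try 1 mM each dNTP with 2, 3, 4 and 6 mM MgCl₂, since nucleotides bind magnesium about one for one. Try 1 to 5 mM DTT too.
- The incubation may be too short, as late products lag by hours. Sample at 2, 6, 10 and 16 hours.
- Any DNase left from pretreatment could destroy products once the membrane opens. Pellet and wash the particles first.
- Cores that pellet intact may still fail over hours at 37 °C. Repeat that check after incubation, and compare 20, 40 and 80 µM IP6. Judge by DNA yield, because excess IP6 preserves cores but inhibits synthesis.

Meanwhile, run first-transfer and mid-genome primers on your existing DNA. A sharp drop after strong-stop suggests failed transfer, while a gradual decline suggests poor elongation or degradation. Include a no-dNTP control next time, because your strong-stop may have been made before the reaction.

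If nothing helps, titrate Triton X-100 upward from 0.01% in place of melittin, and verify the late primers on DNA from transduced cells.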